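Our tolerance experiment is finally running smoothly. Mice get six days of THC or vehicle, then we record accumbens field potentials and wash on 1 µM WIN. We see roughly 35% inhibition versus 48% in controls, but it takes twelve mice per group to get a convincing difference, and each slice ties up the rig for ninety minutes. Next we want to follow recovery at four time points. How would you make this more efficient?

The biggest saving is to record several slices at once. WIN equilibrates slowly and washes out poorly, so shortening the application risks adding noise. Two to four chambers with their own electrodes can share perfusion and a multichannel amplifier.

For the recovery study, I'd also make these changes:

- Average two or three slices per mouse, keeping the mouse as your unit. Check your existing data first, since extra slices help only if much of the variance lies within animals.
- Stagger dosing so that different recovery groups are recorded in the same weeks. Share about sixteen vehicle mice across the time points, pooling them if they show no drift.
- Fit one recovery curve instead of making four separate comparisons. Days 1, 3, 7 and 14 with about eight mice each is a reasonable start, but simulate it from your variance. Proving a half-recovered gap of six points at one time would take roughly four times your present numbers.
- Pilot about 1 µM THC (stimulating at 0.1 Hz) and submaximal 2-AG alongside 200 to 300 nM WIN. Receptor reserve may mask tolerance even at low WIN concentrations, whereas a partial agonist like THC needs most of the receptors and may separate the groups better. Evidence for this is mixed, and THC acts slowly in slices, so switch only if the difference grows relative to the scatter. Either way, check THC and 2-AG before calling recovery complete.

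If you're limited to one chamber, check whether an earlier window in your existing traces separates the groups equally well. You could also map recovery by GTPγS binding in frozen accumbens, then record only the two most informative times.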